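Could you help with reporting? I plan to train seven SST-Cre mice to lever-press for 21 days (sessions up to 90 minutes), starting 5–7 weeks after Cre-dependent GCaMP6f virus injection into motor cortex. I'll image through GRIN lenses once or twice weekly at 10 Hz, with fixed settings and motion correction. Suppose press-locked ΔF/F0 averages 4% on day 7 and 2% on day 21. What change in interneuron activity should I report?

I'm picturing an SST neuron that has been making GCaMP6f for six to eight weeks by day 7, and eight to ten by day 21. Could the indicator have changed it between those measurements? Prolonged overexpression can fill nuclei and blunt responses. However, the steep rise in expression should be over, and ΔF/F0 largely cancels changes in indicator amount. Halving the average would take substantial deterioration within a fortnight, which I think unlikely if the cells retain clear nuclei, similar resting brightness and normal transients.

During a session, the cell may be illuminated for up to 90 minutes, so some bleaching is plausible. It then gets days in the dark to replace the protein. With fixed settings and only one or two imaging sessions a week, I wouldn't expect cumulative damage to halve its response.

I also wonder what it experiences between presses. A trained mouse may press again before the previous signal has decayed, raising a pre-press baseline. GCaMP6f decays within roughly a second, so this would matter mainly in rapid bouts, and comparing isolated presses would settle it using the same recordings.

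I would report that the mean press-locked calcium response of motor cortex SST interneurons fell from 4% to 2% ΔF/F0 between days 7 and 21, a drop of two percentage points or about 50%, with a confidence interval from the seven mice's paired changes. I'd interpret that as reduced press-related activity over training, without converting it into a 50% fall in firing rate.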